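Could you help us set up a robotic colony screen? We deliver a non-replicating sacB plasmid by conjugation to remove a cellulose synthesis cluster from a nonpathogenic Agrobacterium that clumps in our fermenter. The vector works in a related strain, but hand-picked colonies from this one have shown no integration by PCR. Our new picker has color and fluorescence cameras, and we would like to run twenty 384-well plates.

Rebuild the donor first, since neither throughput nor tougher counterselection recovers crossovers that never occur. Use a mobilizable, replicating pVS1 plasmid to extend the opportunity for recombination. Place FRT-flanked spectinomycin resistance and sfGFP inside the arms, and sacB and eforRed outside them.

Grow exconjugants overnight without antibiotics, then spread on M9 with spectinomycin and 10% sucrose. Resistance could reflect lingering plasmid, so program the picker to accept green and reject red. Confirm by PCR across both arms, then remove the cassette with Flp. Yields are uncertain, so pilot a few plates first.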